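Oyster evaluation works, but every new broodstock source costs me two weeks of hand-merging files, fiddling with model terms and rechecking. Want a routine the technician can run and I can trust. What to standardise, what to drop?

Standardise the inputs and freeze one model, so that a new source means only new rows of data. I'd use GBLUP, or single-step if you have ungenotyped animals with records, run from one version-controlled script.

Give the technician three fixed templates for animals, phenotypes and genotypes. Each oyster needs one permanent ID, with parents, source, spawn batch, site and bag recorded. Keep one marker panel, one strand convention and a stored list of counted alleles, and include the same three or four control DNAs in every submission. The script should rebuild everything from untouched raw files.

Fit contemporary group (site, year and batch) and age where relevant as fixed effects, with bag or tank and the animal's genetic value random. Drop hand-merging, source-specific marker filters and model selection for each intake. By default, drop marker PCs and fixed source terms too, since the relationship matrix already carries ancestry and those terms can worsen rankings within a source that has no records yet. That may not hold in your stocks, so compare once on past data, leaving out each source entirely and scoring within it, as random folds can hide the loss. Keep those terms only if they help consistently. Re-estimate variances annually.

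Automate the checks. Reasonable starting limits are 90% call rate for animals, 95% for markers and 1% minor allele frequency overall. Skip pooled Hardy-Weinberg filtering, which discards good markers in mixed stocks, but flag Mendelian errors, as null alleles are common in oysters. The run should stop for duplicate or unmatched IDs, impossible values or control concordance below about 98%. Have it produce a one-page report with record counts, a PCA plot and the correlation with previous breeding values, calling you in if that falls below about 0.95 for established animals.

No script can separate source from environment if newcomers are reared alone, so always grow them alongside established families in replicated bags. Label their rankings provisional until close relatives have records, and reserve separate evaluations for different species.

Before handing over, have the technician rerun your last intake from the raw files. Once you can explain any differences from your own results, keep it as the test for every future change.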